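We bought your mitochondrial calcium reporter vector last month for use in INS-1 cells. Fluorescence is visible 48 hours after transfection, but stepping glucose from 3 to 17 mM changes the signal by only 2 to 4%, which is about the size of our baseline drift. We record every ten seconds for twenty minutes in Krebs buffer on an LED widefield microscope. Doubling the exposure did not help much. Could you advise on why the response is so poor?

The likeliest cause is a weak glucose response in the cells, which is common in INS-1 and which longer exposures cannot fix. To check, apply 30 mM KCl, then 5 µM ionomycin, in Krebs containing about 2 mM calcium.

- If KCl works, the reporter detects large rises. Preincubate in 2 to 3 mM glucose for one to two hours and record at 37 °C, as cooling strongly blunts the response. If glucose still fails, check it with Fura-2. If that is flat too, thaw earlier-passage cells and grow them with 50 µM 2-mercaptoethanol and 1 mM pyruvate. If Fura-2 responds, the reporter may be missing a small, slow matrix rise, as FRET sensors like 4mtD3cpv can. Try a more sensitive one such as mito-R-GECO1, with a pH control because glucose alkalinises the matrix and can brighten it.
- If only ionomycin works, check a sister dish with Fura-2. A poor cytosolic response implicates the cells, while a normal one suggests depolarised mitochondria or a reporter affinity that is too low.
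- If neither works, check the filters against the reporter's spectra and subtract background. Choose moderately bright cells with tubular mitochondria, since overexpression causes mistargeting.

To reduce drift, return to your original exposure, lower the LED power and record five minutes of baseline, with a 3 mM glucose control for comparison. Your ten-second interval is fine for glucose, but use two seconds for KCl.

If ionomycin still gives little change, please send us the lot number, filter details, raw images and traces so that we can investigate the vector.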